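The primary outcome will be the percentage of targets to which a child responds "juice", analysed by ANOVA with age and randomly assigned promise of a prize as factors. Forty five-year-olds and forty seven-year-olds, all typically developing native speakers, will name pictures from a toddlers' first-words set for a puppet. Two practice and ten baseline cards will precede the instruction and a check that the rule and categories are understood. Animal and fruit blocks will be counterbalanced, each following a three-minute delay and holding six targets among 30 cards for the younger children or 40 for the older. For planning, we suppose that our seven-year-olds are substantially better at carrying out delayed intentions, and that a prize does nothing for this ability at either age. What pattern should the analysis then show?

The analysis should show a main effect of age, with seven-year-olds saying "juice" to a higher percentage of targets, and neither a prize effect nor an age × prize interaction beyond chance. Harder naming could leave younger children less attention for remembering, but that would require pictures that tax their vocabulary. Toddlers' first words are easy for native speakers at both ages, and understanding of the categories is checked beforehand. Random assignment also prevents naming skill from systematically favouring either prize group. Both ages face the same delay and six targets per block, so we will read the older children's advantage as better performance in carrying out delayed intentions.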